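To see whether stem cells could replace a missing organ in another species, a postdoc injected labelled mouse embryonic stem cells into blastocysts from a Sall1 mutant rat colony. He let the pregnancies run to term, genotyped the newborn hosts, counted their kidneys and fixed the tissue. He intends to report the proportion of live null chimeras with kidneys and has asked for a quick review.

His approach is sound. Waiting until term loses rescues when rat cells are placed in mouse embryos, because the donor contribution needed for kidneys appears to be lethal by about E14.5. He placed mouse cells in rat embryos, and rescued animals of that combination can reach birth. He therefore has no reason to repeat the work with earlier dissection and organ culture. He should report the proportion as planned, give the counts behind it and use the fixed tissue to show which kidney compartments came from the donor.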